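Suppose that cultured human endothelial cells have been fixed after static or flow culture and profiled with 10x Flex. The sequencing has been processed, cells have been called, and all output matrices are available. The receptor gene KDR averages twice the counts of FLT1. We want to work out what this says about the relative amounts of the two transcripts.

Most people would divide the two totals. However, probe j yields roughly A × e_j counts, where A is abundance and e_j is efficiency, so a total measures A × (e_1 + e_2 + e_3). Efficiencies can span over a hundredfold, often leaving only one or two meaningful terms. Dividing by three preserves this bias, which suggests counting only working probes.

Calculate each probe's mean over all called cells, zeros included. Retain those reaching 0.2 times their gene's maximum. Per cell, take retained counts / number of retained probes, then normalize. Surviving efficiencies still differ and improvement is unproven, so report both ratios as approximate.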